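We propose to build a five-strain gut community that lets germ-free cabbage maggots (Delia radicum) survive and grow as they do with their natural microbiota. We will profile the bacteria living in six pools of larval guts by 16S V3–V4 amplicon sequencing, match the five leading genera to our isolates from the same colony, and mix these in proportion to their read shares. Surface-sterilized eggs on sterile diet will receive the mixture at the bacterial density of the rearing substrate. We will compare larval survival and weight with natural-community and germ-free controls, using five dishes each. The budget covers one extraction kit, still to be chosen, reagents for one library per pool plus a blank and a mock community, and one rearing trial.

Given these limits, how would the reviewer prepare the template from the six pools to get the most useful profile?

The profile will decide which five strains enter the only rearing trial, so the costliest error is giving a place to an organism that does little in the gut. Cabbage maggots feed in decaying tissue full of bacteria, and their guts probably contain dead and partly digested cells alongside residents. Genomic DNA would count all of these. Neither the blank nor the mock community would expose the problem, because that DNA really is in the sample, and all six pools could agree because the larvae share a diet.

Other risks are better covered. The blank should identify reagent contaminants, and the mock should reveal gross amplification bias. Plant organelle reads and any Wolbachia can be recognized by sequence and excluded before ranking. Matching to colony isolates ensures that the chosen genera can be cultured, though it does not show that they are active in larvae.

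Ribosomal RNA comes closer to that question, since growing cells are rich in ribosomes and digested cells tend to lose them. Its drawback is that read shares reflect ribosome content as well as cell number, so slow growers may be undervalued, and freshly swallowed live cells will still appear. How much does that matter when the shares become numbers of cells in an inoculum? If two genera are equally numerous but one carries ten times as many ribosomes per cell, RNA would have us mix them ten to one. Nothing guarantees that newly hatched larvae can correct such an excess, and a strain that helps in moderation could do harm when it dominates. The only trial could then fail with the right five members. DNA counts some dead cells and is biased by gene copy number, but copy number varies much less than ribosome content, so I would accept those errors as the smaller risk.

I would buy a bead-beating soil DNA kit, make the six libraries from total DNA, and mix the isolates by viable count according to their mean read shares. Comparisons of the two templates differ between labs, so DNA may not be better in every host. Treat the recipe as provisional until larval survival and weight have been compared with both the natural-community and germ-free dishes.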